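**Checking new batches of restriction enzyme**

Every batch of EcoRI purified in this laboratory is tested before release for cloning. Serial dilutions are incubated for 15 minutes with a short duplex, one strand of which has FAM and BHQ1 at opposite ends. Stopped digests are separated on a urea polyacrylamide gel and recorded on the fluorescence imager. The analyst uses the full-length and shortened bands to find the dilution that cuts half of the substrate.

The usual approach is to scale up the full-length band by the quenching factor found in solution or predicted from FRET. This can get a good batch rejected. Most BHQ1 quenching may be gone after a denaturing run, leaving uncut strands with over half the brightness of cut ones. A large multiplier then counts substrate that is not there, and cleavage can appear several times lower than it is.

1. **Run a no-enzyme control and an inactivated-enzyme control.** They establish where uncut DNA migrates, which identifies it more reliably than brightness does.

2. **Load equal moles of uncut and exhaustively digested duplex on the sample gel.** These standards must undergo the same electrophoresis as the samples, because that is where quenching changes. Confirm that the digest has no full-length band.

3. **Image before adding stain, and subtract local background.** A stain would contribute fluorescence unrelated to the FAM label.

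4. **Divide the digested standard's signal by the uncut standard's, and record this as f.** The result depends chiefly on this number. A value below two is plausible even for a probe that is strongly quenched in a tube.

5. **Compute P/(P + f × S) for each dilution, and interpolate to 0.5.** P is the shortened band's signal and S is the full-length band's. Leaving out f would ignore the surviving quenching and flatter the batch.

6. **Compare P + f × S among equally loaded lanes.** Cutting conserves the label, so totals should agree. Totals that grow with digestion indicate an underestimated f, while shrinking totals indicate an overestimate or lost material.

7. **Test a suspect probe in solution before discarding it.** Compare intact and digested samples there, since a bright uncut band is insufficient evidence of a bad synthesis.

Chemical damage to BHQ1 is the likely explanation, but direct evidence is lacking for this assay. Other quenchers or separation methods may preserve more quenching, so each needs its own standards.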